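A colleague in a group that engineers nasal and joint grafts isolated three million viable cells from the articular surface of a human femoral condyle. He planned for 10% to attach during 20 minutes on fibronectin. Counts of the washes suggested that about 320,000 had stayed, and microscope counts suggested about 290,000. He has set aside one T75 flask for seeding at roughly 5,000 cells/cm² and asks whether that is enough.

One flask is enough. The 10% estimate becomes a problem when it is carried over to fresh human nasal septal digests, where about half the cells can attach and progenitor markers also greatly underpredict yield. That bulk septal fraction resembles unattached and unsorted cells in growth and standard markers after culture, and has shown no matrix gain over unsorted cells. Septal work calls for comparing all three, particularly as collagen expression and the multipotency of unattached cells are disputed.

His cells came from a joint surface, which is the tissue the 10% figure describes. He can therefore use the ordinary calculation. Three million multiplied by 0.10 gives 300,000 cells, and dividing by 5,000 cells/cm² gives 60 cm². Both counts agree with this, and even the higher one needs only 64 cm². Subtraction tends to read a little high because it includes handling losses.

He should seed the T75 as planned. Attachment results are mixed between laboratories and depend on digestion, coating and washing, so he should keep making both counts for each new donor.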